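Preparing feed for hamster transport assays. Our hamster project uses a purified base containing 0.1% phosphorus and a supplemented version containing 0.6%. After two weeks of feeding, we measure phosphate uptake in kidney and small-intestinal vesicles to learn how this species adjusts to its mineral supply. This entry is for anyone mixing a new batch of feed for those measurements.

1. Start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Dihydrogen salt alone acidifies feed, which a sodium chloride control cannot mimic.
2. Measure both feeds in identical water slurries and adjust to pH 7.2, because other ingredients also affect pH.
3. Balance sodium and potassium, because the blend adds both.
4. Do not attribute increased intestinal uptake on acidic feed to phosphate, because it may disappear with matching. The rat evidence is slight and varies between laboratories, so check by feeding base, acidic and blended versions to hamsters in parallel.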